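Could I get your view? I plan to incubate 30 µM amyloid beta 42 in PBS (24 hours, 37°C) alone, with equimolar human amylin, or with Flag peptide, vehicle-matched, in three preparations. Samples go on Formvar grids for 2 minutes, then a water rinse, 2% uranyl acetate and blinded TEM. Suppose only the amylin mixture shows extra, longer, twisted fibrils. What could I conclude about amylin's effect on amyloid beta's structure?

Suppose the conclusion that amylin remodels amyloid beta into longer, twisted fibrils proved wrong, although every control behaved. The vehicle and Flag samples exclude solvent effects and the mere presence of another peptide. Neither reveals what the extra fibrils are made of, and uranyl acetate outlines fibrils regardless of their sequence.

That gap matters because human amylin is itself strongly amyloidogenic. At 30 µM, neutral pH, physiological salt and 37°C, it typically aggregates within hours, forming long, often twisted fibrils with widths overlapping those of amyloid beta. Flag is short, highly charged and soluble, so it cannot control for this. The mixture also contains twice as much fibril-forming peptide as the other samples. Amylin would only need to behave as it ordinarily does to produce the entire observation, even if amyloid beta were unchanged. Cross-seeding and co-assembly are plausible too, but these images would not distinguish them from two separate fibril populations.

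The supported conclusion is therefore only that the mixture contains more, longer, twisted fibrils. These could well be amylin's own, so no effect on amyloid beta's structure is established. Add 30 µM amylin alone, ideally with 60 µM of each peptide alone to match total concentration, and a sample in which separately aged peptides are mixed just before grid preparation. Then use immunogold labelling for each peptide, checking antibody specificity on the single-peptide fibrils. Remodelling would be supported if fibrils containing amyloid beta differed in width or twist from those in the controls.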